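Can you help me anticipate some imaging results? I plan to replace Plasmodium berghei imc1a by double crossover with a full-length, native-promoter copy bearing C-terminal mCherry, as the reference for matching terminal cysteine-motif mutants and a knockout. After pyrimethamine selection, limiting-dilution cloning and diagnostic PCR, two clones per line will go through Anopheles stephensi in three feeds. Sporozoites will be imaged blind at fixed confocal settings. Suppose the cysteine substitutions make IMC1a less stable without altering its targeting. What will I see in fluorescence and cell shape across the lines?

Your signal begins as IMC1a–mCherry made in sporulating oocysts, which either joins the subpellicular network or is degraded. Degradation could leave fluorescent mCherry behind and disguise the loss, but that would appear diffuse or punctate, so it should contribute little to a peripheral outline.

The sporozoites must then reach your slide. Because IMC1a supports their shape, strength and motility, the worst affected will tend not to reach the salivary glands, and the knockout should be essentially absent there. Gland samples alone could understate the defects, so compare midgut sporozoites of matched age.

I would expect bright peripheral fluorescence and slender crescents in the reference. The cysteine mutants should show the same peripheral distribution but be dimmer, both in sporulated oocysts and individually. With less scaffold, they will probably be shorter and wider or locally swollen, with the dimmest line most abnormal, although a mild reduction may leave shape nearly normal. The knockout should have no IMC1a fluorescence and the most stunted, bulging cells; if its construct retains mCherry as a reporter, that signal will be cytoplasmic. Your premise does not establish which terminal motif matters more, so measure length and width alongside intensity.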